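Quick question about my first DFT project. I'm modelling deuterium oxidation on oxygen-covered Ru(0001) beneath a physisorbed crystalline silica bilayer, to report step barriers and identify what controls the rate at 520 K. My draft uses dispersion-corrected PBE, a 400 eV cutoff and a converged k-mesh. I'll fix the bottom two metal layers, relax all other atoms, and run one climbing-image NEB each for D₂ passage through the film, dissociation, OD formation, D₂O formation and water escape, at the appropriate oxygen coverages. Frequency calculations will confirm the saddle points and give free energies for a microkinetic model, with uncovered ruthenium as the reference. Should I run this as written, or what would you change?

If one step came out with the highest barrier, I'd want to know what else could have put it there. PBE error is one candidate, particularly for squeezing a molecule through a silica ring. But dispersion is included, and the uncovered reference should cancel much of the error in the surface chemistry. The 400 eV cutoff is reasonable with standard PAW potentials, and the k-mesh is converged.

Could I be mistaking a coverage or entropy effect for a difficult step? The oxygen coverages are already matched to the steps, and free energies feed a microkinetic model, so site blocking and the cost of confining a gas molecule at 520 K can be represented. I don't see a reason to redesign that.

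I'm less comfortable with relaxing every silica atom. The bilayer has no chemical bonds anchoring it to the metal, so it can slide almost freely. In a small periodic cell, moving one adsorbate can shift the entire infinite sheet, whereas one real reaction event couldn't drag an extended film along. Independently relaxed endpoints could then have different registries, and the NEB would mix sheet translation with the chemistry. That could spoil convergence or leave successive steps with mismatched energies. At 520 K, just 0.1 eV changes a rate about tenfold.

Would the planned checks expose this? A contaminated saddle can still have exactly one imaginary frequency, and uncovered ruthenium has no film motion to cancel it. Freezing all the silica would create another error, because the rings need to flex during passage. I've been assuming, though, that a sheet which can't follow one adsorbate stays put throughout the reaction. Does that follow? Its preferred position may change as the oxygen coverage falls, and I have no measurement of where it sits. If I pin it, a crowded transition state could be stuck under a ring edge purely through my choice. I can't justify either extreme alone, but I can treat them as limits, keeping their energies separate and seeing whether the kinetics care.

I couldn't work out the size of the effect from these facts. It has been found by computational experiment, though on limited evidence, that pinning can raise one barrier by many tenths of an electronvolt while easing another step, so no uniform correction will serve. A paired calculation of water formation would be the quickest indication.

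I'd keep your relaxed pathway and add a second with all film x and y coordinates fixed at the starting registry, leaving z free. Carry both, including D₂ passage and water escape, through the microkinetic model. Registry could affect the result, so name a rate-controlling step only if both agree.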